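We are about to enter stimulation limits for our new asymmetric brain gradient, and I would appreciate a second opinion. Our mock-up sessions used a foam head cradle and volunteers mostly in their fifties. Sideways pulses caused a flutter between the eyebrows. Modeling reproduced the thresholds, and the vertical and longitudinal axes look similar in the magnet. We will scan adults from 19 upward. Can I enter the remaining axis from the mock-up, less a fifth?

Test that axis directly first, because a fifth may be insufficient. Facial thresholds rise disproportionately with age and with unnoticed footward placement, so agreement on other axes or with models cannot validate yours.

Bring 20–30 people, including young adults, into the actual RF coil at maximum working depth. Confirm glabella position by imaging, then find sensation onset across several ramp durations. Set limits below the median for your youngest users.

Also retest 2 and 4 cm footward. Each centimeter might add about 20 mT/m, though only one coil supports that number.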